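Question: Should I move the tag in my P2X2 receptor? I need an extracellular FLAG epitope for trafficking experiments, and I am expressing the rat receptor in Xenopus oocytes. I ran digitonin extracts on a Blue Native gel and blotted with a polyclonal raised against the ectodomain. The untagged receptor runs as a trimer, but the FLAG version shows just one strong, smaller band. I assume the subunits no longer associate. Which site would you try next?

Best answer: A native immunoblot shows only what the antibody can bind, and binding can change when subunits associate. Your polyclonal could therefore be missing tagged trimers despite that strong lower band. Before recloning, divide one extract between anti-P2X2 and anti-FLAG native blots, keeping untagged and uninjected controls. A specific trimer signal on either shows some association. Two negatives remain inconclusive, because FLAG can also be inaccessible. Measure ATP-evoked currents by voltage clamp too, as this pore requires three subunits. Blame assembly or stability only if both blots show solely smaller species and currents suffer correspondingly.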